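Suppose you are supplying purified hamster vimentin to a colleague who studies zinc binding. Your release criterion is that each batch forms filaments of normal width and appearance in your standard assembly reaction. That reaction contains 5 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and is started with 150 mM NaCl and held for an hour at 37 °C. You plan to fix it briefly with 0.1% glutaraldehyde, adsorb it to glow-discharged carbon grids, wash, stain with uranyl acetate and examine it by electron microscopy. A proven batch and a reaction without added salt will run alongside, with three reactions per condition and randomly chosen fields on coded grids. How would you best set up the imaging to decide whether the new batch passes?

Filament width and appearance are what negative staining shows well, and this reaction should give long, smooth vimentin filaments roughly 10 nm across. An hour at 37 °C allows the short, thick early intermediates to elongate and compact, so persistent stubs, unravelled stretches or clumps would be meaningful.

Glutaraldehyde, adsorption and drying can all alter apparent width. That would trouble me if I were judging against a textbook number, but the proven batch undergoes the same treatment and provides the comparison. Brief fixation also protects the filaments from coming apart during washing. Could the fixative or stain create filaments from protein that had failed to assemble? They are unlikely to produce long, regular ones, and the reaction without salt would expose such an effect. Three reactions per condition, with random fields on coded grids, keep one lucky grid or my own preferences from deciding the outcome.

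Soluble subunits may wash away or blend into the background, and large aggregates may stick poorly, so the images will not tell me what fraction assembled. Sedimentation would help with that, but my criterion makes no claim about yield, and a gross failure should show as sparse or malformed filaments beside the proven batch. My colleague's interest in zinc does not change the test either. Adding zinc would alter assembly and take me away from the standard reaction that I am certifying.

None of these concerns gives me a reason to alter the preparation, and I am confident it can support this limited decision, though it could miss subtle differences between batches. I would image the fixed, stained grids as planned, taking overview fields for appearance and closer views for width at the same calibrated magnifications throughout, and finish measuring before breaking the code. If the controls behave and the new batch matches the proven one within the variation among replicate reactions, I would pass it and send it.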